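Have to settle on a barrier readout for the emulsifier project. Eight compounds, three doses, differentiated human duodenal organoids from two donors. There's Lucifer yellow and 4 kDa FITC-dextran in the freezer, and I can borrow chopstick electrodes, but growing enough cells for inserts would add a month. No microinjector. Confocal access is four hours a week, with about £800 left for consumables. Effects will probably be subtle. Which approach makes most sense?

I'd spend the extra month and use inserts, with TEER as the main readout. Emulsifiers act on the apical surface, which you can't directly reach in domes, and following each monolayer against its own baseline gives you the best chance with subtle effects.

Budget is the constraint, since the full design in triplicate needs 144 inserts before controls. I'd stage it:

1. While expanding, find non-toxic doses using LDH release in 96-well monolayers, checking that the emulsifiers don't interfere with the assay.
2. Screen the highest non-toxic dose on 6.5 mm inserts. Triplicates in both donors, with vehicle and EGTA controls, need 60 inserts, so price those and the medium first.
3. Once resistance plateaus, measure at 0, 1, 4 and 24 hours. Keep temperature and electrode position constant, since either can swamp a small effect.
4. Finish with 1 mg/ml apical FITC-dextran for two hours, and read basolateral samples on a plate reader.
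5. Run all three doses on the best one or two compounds in independent passages, as funds allow.

If the delay or cost is prohibitive, use apical-out organoids in suspension with FITC-dextran. They take about three days to evert and expose the right surface, but mainly reveal substantial damage and will fill your confocal hours, so a negative result would be weak evidence.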